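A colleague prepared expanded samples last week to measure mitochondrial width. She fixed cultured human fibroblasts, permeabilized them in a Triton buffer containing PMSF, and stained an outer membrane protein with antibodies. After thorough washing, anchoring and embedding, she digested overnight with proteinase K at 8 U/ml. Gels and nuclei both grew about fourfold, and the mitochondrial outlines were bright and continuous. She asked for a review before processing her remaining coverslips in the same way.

PMSF early in an expansion protocol deserves a second look when the sample is fission yeast treated with Lallzyme and only minimal proteinase K. The wall enzyme's side activity is thought to contribute to homogenization there, and suppressing it can stop cells from swelling properly.

These are fibroblasts, which have no wall and never received a wall enzyme. There was no such contribution to lose. The inhibitor was washed away well before the overnight digestion, which homogenizes the sample by itself. The Triton is also appropriate, since her antibodies have to get inside the cells. Agreement between nuclear and gel expansion can be read in the ordinary way, as a sign that the preparation worked.

She should process the remaining coverslips unchanged. For each gel, she should obtain the scale factor from matching landmarks before and after swelling, and inspect a few registered fields for local distortion of the mitochondria. She can then draw intensity profiles across the tubules, measure the separation of the two membrane peaks, and divide by that factor.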